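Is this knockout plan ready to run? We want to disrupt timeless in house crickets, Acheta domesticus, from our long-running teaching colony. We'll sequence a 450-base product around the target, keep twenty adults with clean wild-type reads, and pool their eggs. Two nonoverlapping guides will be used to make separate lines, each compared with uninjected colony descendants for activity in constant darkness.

Best answer: Most people will ask about off-target cutting, but separate lines from two guides already give you a check on that.

I'd look instead at the assumption that an old colony is wild type. Stocks have properties nobody selected or tested, and experiments get the credit or blame. Hamster cells used as blanks for delivery through a human receptor can give a weak specific signal, probably through their own version of it. Your uninjected crickets are likewise a control defined only by what you didn't add. If some already lack a working clock, you'll underestimate the knockout effect.

For your species this is only a suspicion. But white-eyed Gryllus bimaculatus can carry a large period deletion that removes exon 2 and mimics a knockout, and your screen would miss anything similar. With the primer sites gone, carriers yield perfect sequence from their other chromosome, and homozygotes get discarded as bad reactions.

So hold off pooling. Amplify the target and a neighbouring exon alongside an unlinked control, and treat repeated target failure as a possible genotype. Even if nothing fails, measure copy number in all twenty adults by quantitative PCR. For an autosomal target, the ratio to a single-copy autosomal reference should be about 1 with two copies and 0.5 with one. Breed cleared animals in single pairs, and check their offspring's copy number and rhythms before combining families.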